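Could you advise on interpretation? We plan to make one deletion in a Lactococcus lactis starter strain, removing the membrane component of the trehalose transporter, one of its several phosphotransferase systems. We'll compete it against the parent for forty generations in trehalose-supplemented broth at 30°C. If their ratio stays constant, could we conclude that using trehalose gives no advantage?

You would be disabling one supplier while watching only the final return, and an unnoticed second supplier makes the first look idle. On endothelial cells, for instance, blocking either of two proteases still leaves the protein annexin A2 clipped, because the other keeps cutting.

Another importer might likewise keep your mutant fed, so a tie could conceal a real advantage. That is only a suspicion for Lactococcus. However, E. coli lacking the sorAM transporter genes can grow on L-sorbose, probably through related transporters, whereas deleting the reductase gene sorE prevents it.

I'd target trehalose-6-phosphate phosphorylase instead, provided the genome offers no substitute. Test washed cells for 72 hours with trehalose as the only sugar, beside parent and no-sugar controls. Then compare the mutant's growth in broth with and without trehalose, so that any sugar sensitivity isn't counted as lost nutrition.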